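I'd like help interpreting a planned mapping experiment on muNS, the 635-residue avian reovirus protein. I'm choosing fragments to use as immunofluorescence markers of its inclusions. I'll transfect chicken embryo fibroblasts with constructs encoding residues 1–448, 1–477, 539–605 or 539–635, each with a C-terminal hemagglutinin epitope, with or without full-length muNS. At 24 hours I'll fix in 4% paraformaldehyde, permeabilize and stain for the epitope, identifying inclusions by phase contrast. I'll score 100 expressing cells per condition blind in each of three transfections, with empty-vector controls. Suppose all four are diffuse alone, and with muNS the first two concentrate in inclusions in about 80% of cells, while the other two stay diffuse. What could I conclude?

I first want to know whether the fragments could form these structures themselves. Each is diffuse alone, so the change on adding full-length muNS points to recruitment. Phase contrast identifies inclusions independently of the epitope, and the empty-vector controls address background staining.

Next I ask what differs between the positive and negative fragments besides their binding sites. Size is the obvious thing, since the negatives contain only 67 and 97 residues. Such short pieces might be unstable or be lost during staining, but they give a visible diffuse signal in the cells being scored, so simple absence doesn't explain the result. They might also fold poorly out of context, or be affected more by the adjacent epitope, so sharing a tag doesn't guarantee that its effects cancel. That limits what I can say about those regions within intact muNS, but it doesn't affect the choice of markers, because these are the very constructs I would be using.

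I also wonder whether dense, fixed inclusions could exclude the antibody and conceal recruitment. The two longer fragments are detected there with the same antibody and fixation, which argues against a general access problem. The epitope would have to be selectively and almost completely hidden on both short fragments, even at the inclusion surface. I think that is less likely than a lack of enrichment.

I would conclude that residues 1–448 are sufficient for recruitment into muNS inclusions, and that residues 449–477 are not required. The tagged 539–605 and 539–635 fragments are not detectably recruited under these conditions. This doesn't establish direct binding or show that the C-terminal region is dispensable for building inclusions. Either 1–448 or 1–477 should serve as a marker, and I would choose 1–448 as the shorter construct with the same performance.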